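A method that works on clean material can falter when other substances arrive with the sample.

**Vaccines.** In an antibody test of potency, the preservative thimerosal reaches the detection plate and lowers the signal, possibly by harming the proteins used for detection. Because this test reads less signal as more antigen, potency can be overstated.

**Blood cultures.** Stripping out human cells before extracting microbial DNA can produce impure extracts that shut down a sequencer's nanopores, probably through contaminant carryover. As with the vaccine, the target is present, but the response to it suffers.

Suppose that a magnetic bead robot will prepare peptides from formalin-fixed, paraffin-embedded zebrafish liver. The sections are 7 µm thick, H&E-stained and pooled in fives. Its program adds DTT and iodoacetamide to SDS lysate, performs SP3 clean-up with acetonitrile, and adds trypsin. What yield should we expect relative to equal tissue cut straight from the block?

This lysate also carries a foreign substance into a sensitive process, which could depress output.

| Sample | Passenger | What suffers |
|---|---|---|
| Vaccine | Preservative | Plate signal |
| Microbial DNA | Probably preparation residues | Sequence output |
| Liver lysate | Stain | Possibly peptide yield |

Expect a possible shortfall, easily blamed on the robot. Its size in fish liver is unknown.

**What to do.** In H&E-stained human brain, reduction and alkylation before clean-up lowers yield by up to 80%, probably because of eosin. Reversing the order recovers about the unstained amount. Reprogram the robot to bind in 70% acetonitrile, wash twice with 70% ethanol and once with acetonitrile, and then reduce, alkylate and digest. Pilot both programs on matched sections from several fish, looking for a stained-to-unstained yield ratio near one.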